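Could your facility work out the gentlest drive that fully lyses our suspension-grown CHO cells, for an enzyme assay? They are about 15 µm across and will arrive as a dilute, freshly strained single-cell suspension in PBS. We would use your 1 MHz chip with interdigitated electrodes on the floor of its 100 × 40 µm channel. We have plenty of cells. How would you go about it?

Clogging is what most users ask about, but strained single cells of that size should pass comfortably. What shapes our method is that the chip has harsh and mild zones, and can itself sort cells between them. Anything pushed into a mild zone and allowed to stay will look harder to break than it is.

For red cells, negative dielectrophoresis makes the electrode centres such a haven, and stationary cells there endure voltages that completely lyse flowing ones. We suspect the same for CHO cells, and will briefly check where they gather. A stopped-flow search could lead us to overdrive the chip and heat your enzyme.

We will therefore pump throughout, starting at 20 µL/hr, or about 1.4 mm/s. From the top voltage we will descend in 1 V steps, comparing outlet with inlet after several transit times and watching for trapped cells and warming. Repeating this at several speeds will give you the lowest fully lysing voltage for each, verified by counting the effluent.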